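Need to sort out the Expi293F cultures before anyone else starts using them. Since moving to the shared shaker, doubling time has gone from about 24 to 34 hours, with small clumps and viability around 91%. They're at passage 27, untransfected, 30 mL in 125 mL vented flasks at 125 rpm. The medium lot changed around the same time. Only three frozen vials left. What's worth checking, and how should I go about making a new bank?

I'd suspect the shaker first, then the medium, with passage number contributing. Don't bank these cells.

- Check the orbit: 125 rpm suits 19 mm, while 50 mm needs about 95 rpm.
- Verify 37°C, 8% CO2 and at least 80% humidity.
- Test for mycoplasma now, and discard if positive.
- Compare both medium lots in both shakers, if available, for two or three passages.

Once conditions are right, thaw one vial and keep it separate. Split at 3 to 5 million cells/mL. After three or four passages, with roughly 24-hour doubling, over 95% viability and a negative mycoplasma test, freeze 20 to 30 vials at 10 million cells in 1 mL of medium with 10% DMSO. Cool at 1°C/minute, move to liquid nitrogen, and test-thaw one before sharing.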